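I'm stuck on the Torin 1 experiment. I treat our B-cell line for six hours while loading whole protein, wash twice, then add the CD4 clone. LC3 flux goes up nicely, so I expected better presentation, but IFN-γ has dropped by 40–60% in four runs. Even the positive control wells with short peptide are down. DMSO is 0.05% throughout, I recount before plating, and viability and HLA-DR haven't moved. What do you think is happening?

Torin 1 is most likely suppressing the coculture generally. Treating B-cell lines with an mTOR inhibitor can lower IFN-γ despite increased autophagy, washing and normal viability and HLA. Short peptide needs no processing, so its drop points away from autophagy. My first suspect is carryover inhibiting your T cells, since Torin can leach from washed cells and act at low nanomolar concentrations, but reduced costimulation or adhesion on the B cells would look the same.

To tell these apart, incubate treated, washed B cells in fresh medium for a few hours at your usual density. Transfer the cell-free supernatant onto untreated, peptide-pulsed B cells plus the clone, alongside supernatant from vehicle-treated cells. If suppression transfers, carryover is the likely cause. If it doesn't, stain for CD80, CD86, CD54 and CD58.

For the next run, use the lowest Torin dose that raises flux, trying 25 to 250 nM. After loading, wash three times in large volumes, with an hour at 37°C in complete medium before the last wash. In a parallel arm, also fix with 0.5% paraformaldehyde for 10 minutes, quench with glycine and wash well. Fixation lowers the signal, so treat vehicle cells identically. Some suppression may remain, so titrate protein and peptide to similar, subsaturating responses and compare their Torin/vehicle ratios. Attribute to processing only a difference that labelled-protein uptake cannot explain.

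If suppression persists, induce autophagy with two to four hours of amino acid starvation, since rapamycin can also lower peptide responses. Recheck uptake, which starvation can increase. Even then, presentation may not rise, because added protein usually reaches class II through endocytosis without needing autophagy.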